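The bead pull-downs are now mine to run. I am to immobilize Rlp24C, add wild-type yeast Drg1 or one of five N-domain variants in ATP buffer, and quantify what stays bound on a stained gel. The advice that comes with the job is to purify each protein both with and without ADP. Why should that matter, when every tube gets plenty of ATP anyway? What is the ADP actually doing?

The straight answer is that the mechanism is unsettled. ADP might remain on the enzyme and resist replacement by ATP. It might keep fragile variants from misfolding during purification. Or it might travel with the stock and act in my binding reaction.

What happens is much clearer. A Drg1 variant can fail to bind Rlp24C when made without nucleotide and bind when made with ADP. Wild type goes the opposite way, giving less binding signal after ADP purification. A five-minute incubation with 1 mM ATP doesn't remove the difference. Since it comes with the protein stock, using beads gives me no escape.

I don't need to choose an explanation, because paired preparations expose the discrepancy under any of them. I'll make all six proteins in nucleotide-free buffers and again with 1 mM ADP at every stage. Each set gets its own gel and its own wild-type lane. I'll express retained protein relative to that lane and give two values per variant, each marked with how it was purified.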